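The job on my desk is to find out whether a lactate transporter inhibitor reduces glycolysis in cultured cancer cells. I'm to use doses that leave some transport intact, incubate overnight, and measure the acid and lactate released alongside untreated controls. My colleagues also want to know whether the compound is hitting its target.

Most people would compare final lactate and call no change a failed drug. Yet glycolytic pancreatic cultures maintain output under substantial partial inhibition. Other cells can stay suppressed, and labs' findings conflict, so I'll test ours.

I'll pair output curves with permeability from rapid lactate washout, repeated after treatment in case it recovers. Before attributing any decline to export, I'll check cell number, intracellular pH and lactate tolerance at matched pH. If permeability stays low while output holds, I'll report that the compound hits its target without blocking glycolysis.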